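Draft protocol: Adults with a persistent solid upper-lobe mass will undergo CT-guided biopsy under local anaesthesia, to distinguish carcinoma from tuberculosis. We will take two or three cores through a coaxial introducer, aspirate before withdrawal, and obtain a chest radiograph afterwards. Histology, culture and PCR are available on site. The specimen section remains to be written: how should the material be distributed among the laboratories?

Comments: You have two kinds of sample that can answer the same question, one more reliably than the other. The temptation is to consult only the winner, although a second test's worth depends on how it performs where the first has failed. Reserving cores for cancer and all the fluid for infection would leave about one carcinoma in eight undetected, some behind a reassuring benign report.

Aspirate cell blocks miss more cancers than cores do, but for unexplained reasons they often miss different ones. Together they leave about half as many undetected, though the evidence is from a single centre. I suggest this order.

1. Fix the cores in 10% formalin, and request organism stains.
2. Remove the gun and aspirate through the introducer with a 10 mL syringe, even if coring failed, provided the patient is stable.
3. Set aside sterile, unfixed portions for culture and tuberculosis PCR, in volumes agreed with both laboratories.
4. Put the remainder in formalin for a cell block, however good the cores look.
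5. Treat malignancy in either specimen as positive, and pursue suspicious lesions even when both are negative.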